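A hasty reader of a sugar–phosphate coupling recipe would dismiss pyridine as merely the solvent. Yet it is so abundant that it can attack a reactive sugar, displacing the phosphorus group and wasting material. Chemists substitute a bulkier relative, lutidine.

Ammonium acetate looks equally passive in protein mass spectrometry. However, its ions screen the attraction between oppositely charged regions of a disordered protein, so the measured shape expands as buffer is added. In both cases, a supporting ingredient helps determine the result through sheer quantity.

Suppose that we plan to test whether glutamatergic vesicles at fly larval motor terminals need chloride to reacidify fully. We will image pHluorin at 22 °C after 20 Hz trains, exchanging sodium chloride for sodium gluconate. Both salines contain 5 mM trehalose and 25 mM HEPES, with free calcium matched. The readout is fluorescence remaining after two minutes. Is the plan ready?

Here too, a plentiful additive is never varied, so its influence would pass for a property of the sample.

| Background | Side effect | Consequence |
|---|---|---|
| Pyridine | Attacks sugar | Lost product |
| Ammonium acetate | Screens charge | Expanded protein |
| Trapped HEPES | Absorbs protons | Possibly a false chloride requirement |

The plan needs more controls. In hippocampal neurons, gluconate with 25 mM HEPES leaves a plateau that vanishes with less HEPES or with methanesulfonate, while acidification stays slow. Probably the pump stalls in low chloride, letting buffering set the final pH. Matching HEPES is therefore insufficient.

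In flies this is only a suspicion. Settle it by running chloride, gluconate and methanesulfonate, each in 5 and 25 mM HEPES. Time acidification separately by quenching surface fluorescence at pH 5.25 just after stimulation, and credit chloride only with effects common to all four substituted salines.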